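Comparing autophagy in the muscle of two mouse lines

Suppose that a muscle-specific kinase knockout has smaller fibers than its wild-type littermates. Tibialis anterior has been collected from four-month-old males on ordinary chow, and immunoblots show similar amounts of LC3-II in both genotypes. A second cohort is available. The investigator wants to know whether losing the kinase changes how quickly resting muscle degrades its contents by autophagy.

Block autophagosome turnover with colchicine, beginning with a pilot in fed wild types. Untreated LC3-II reflects both formation and clearance, so equal bands can conceal unequal flux.

Inject 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, collect the muscle at 48 hours, and normalize LC3-II to a loading control. This regimen usually raises LC3-II and can expose genotype differences without fasting. Some laboratories see no rise, however, which is why the pilot matters.

If accumulation is clear, size the groups from the pilot's variance, treat both genotypes, and blot them together. Flux is mean LC3-II with colchicine minus mean LC3-II with vehicle. Compare the lines by testing the genotype-by-colchicine interaction.

If accumulation fails, basal flux is unresolved. Do not increase the dose, since 0.6 mg/kg can be lethal. Instead, add matching groups fasted during treatment, as you would to study induced flux. Fasting requires explicit approval, free water, close monitoring, and the shortest duration that gives accumulation. A difference in those groups applies to induced flux only.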